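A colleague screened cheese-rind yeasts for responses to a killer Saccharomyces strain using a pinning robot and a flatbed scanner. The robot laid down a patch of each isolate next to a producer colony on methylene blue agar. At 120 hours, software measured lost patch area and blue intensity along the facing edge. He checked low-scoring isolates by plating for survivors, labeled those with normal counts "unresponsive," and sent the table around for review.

The table supports a narrower label, which is "no killing detected; morphology not assessed." Lost area and blue intensity are automated measures of inhibition and death, and plating asks the same question again. None would catch an edge that later becomes white and raised as living cells elongate. The software might simply read that as healthy growth.

He should repin the negatives beside both the producer and its cured derivative, verified to lack satellite RNA and killing activity. Scanning should continue until a known halo-forming pair develops its halo. Without one, he could scan at two-day intervals for two weeks, though neither that schedule nor this layout has been validated.

The most valuable addition is microscopy. For about ten independent replicates, he should sample facing and far edges, whether or not they look different, and divide elongated by normal cells under a fixed criterion. Survival should be remeasured separately.

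Neighboring colonies compete for nitrogen, which can itself promote elongation. Only a change absent beside the cured derivative should be entered as a toxin response.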